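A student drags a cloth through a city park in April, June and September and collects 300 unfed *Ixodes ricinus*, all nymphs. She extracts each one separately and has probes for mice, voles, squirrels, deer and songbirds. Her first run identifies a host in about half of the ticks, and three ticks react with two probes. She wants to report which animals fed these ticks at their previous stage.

**1. Assign each accepted detection to the larval meal. Why is this the right step here?**

All her ticks are questing nymphs, which have fed only once, as larvae. No earlier meal exists to be confused with the latest one, so the usual reading holds.

The difficulty arises with questing adults. Host DNA can survive two molts inside midgut cells, and in laboratory-fed adults the larval host can be detected about as often as the nymphal host, sometimes alone. A single host in an adult therefore has no certain stage, and two hosts may be two real meals. That evidence is limited and varies between laboratories, so anyone studying adults should check it using ticks reared on different blood at each stage. Her nymphs need no such test.

**2. How should she turn the extracts into a result?**

She should assay every extract in triplicate, because one aliquot can miss scarce template. She should confirm that negative controls are clean and that probes do not cross-hybridize. The three ticks with two hosts need investigating for contamination or interrupted feeding, since a nymph normally has only one host behind it.

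She then counts each host once per tick, however many replicates were positive, and calculates:

Host share = detections of that host / all host detections.

She reports these as shares of detected larval meals. Ticks without a signal did feed, but their hosts are unknown and add nothing to the denominator. She should not adjust for the greater DNA content of bird blood, which need not bring better detection.

**3. What should she examine before writing her conclusion?**

She should compare detection rates and host shares across the three dates. Detection generally declines after molting, and the trend can differ by host, so a seasonal shift need not mean that feeding changed. With that qualification, she can go ahead and name the animals that fed these ticks as larvae.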